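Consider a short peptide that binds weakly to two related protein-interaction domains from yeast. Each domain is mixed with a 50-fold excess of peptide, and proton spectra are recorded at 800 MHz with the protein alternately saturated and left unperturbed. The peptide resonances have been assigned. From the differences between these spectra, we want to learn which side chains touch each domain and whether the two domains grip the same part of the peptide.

Saturation passes from protein to nearby ligand protons and is read out after release as STD = (I_off − I_on)/I_off. This ratio is useful only while the resonance can be measured.

Binding also changes a proton's frequency by Δω, in radians per second. A visit to the protein lasts about 1/k, where k is the exchange rate, and introduces a phase error of about Δω/k. For a small bound fraction p, visits occur about pk times per second. In fast exchange these errors accumulate as a random walk, giving a dephasing rate of pk(Δω/k)², or pΔω²/k. The added linewidth is therefore about pΔω²/(πk).

With p = 0.02 and k = 20,000 per second, a 0.1 ppm shift at this field adds under 0.1 Hz, whereas 1.5 ppm adds about 18 Hz. Height falls as width grows, so a proton against an aromatic ring may lose its small difference signal in the noise. Normalization then assigns 100% to whichever survivor is strongest. The procedure follows from this.

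1. Measure free peptide at identical field, temperature and buffer. Classify already broad signals as undetermined.
2. For each domain, compare every assigned width and height with the off-resonance spectrum, including an unfiltered one, before choosing reporters.
3. Without marked selective broadening, calculate STD and normalize to the largest value.
4. With severe selective broadening, abandon that domain's percentages. Mark broadened protons as probably involved but unmeasurable, mark clear STD separately, and interpret both together. Only sharp, STD-free residues count as having no detected contact.
5. Compare percentages only if both domains pass, and otherwise compare qualitatively.

The formula also suggests checks. More peptide or a competitor lowers p and should narrow the lines, while temperature and field alter k and Δω. Uniform broadening locates nothing. Because width depends on shift and kinetics, it alone yields neither distance nor affinity.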